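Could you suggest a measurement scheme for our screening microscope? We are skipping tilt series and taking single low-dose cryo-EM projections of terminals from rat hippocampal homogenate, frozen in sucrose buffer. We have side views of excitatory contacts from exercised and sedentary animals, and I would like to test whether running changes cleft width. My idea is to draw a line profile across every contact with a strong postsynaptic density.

These contacts arise when homogenization tears off a spine, whose membrane either reseals or remains an open patch. Patches can sit about 30% farther from the terminal, roughly 40 nm against 31 when intact, even with strong densities. Sealed partners remain around 32 nm, so unequal tearing could imitate an exercise effect.

Score closure first, tilting where projections are ambiguous and leaving unresolved cases uncertain. Compare your groups within each class, with sealed contacts as the internal control. Support for this pattern is thin, so confirm it across preparations and against intact synapses.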